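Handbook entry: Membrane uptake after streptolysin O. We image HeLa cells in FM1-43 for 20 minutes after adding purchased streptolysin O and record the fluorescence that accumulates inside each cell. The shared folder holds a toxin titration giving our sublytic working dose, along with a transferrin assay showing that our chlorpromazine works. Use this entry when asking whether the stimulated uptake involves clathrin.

1. Test several toxin doses, reaching well below the working dose, with vehicle, drug, toxin and both together. Two separately tolerated agents can injure cells in combination, which neither check on file would reveal.

2. Count propidium iodide-positive cells over total cells in every group during the recording. Injury may add signal through dye leakage or repair and so conceal inhibition. The mechanism is unproven and the evidence narrow, so check your own cultures.

3. Keep doses with measurable stimulation, under about 5% positive cells and no extra damage from the drug. Otherwise, lower the toxin and compare at matched cytotoxicity, since a failed block in injured cells identifies no route. Change inhibitors if nothing qualifies.

4. Divide F(t)/F(0) with toxin by F(t)/F(0) without it, pairing the combination with drug alone to account for effects on resting uptake. Compare curve areas within each experiment.

5. Confirm drug activity, then repeat with dynasore and potassium depletion under identical damage controls, because one drug cannot establish a route. Apply the conclusion only to the cargo measured.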